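A label that survives a move reveals where it ended up, which may differ from where it began. Maps of production therefore tend to spread beyond the true producers.

Plant roots offer an example. An mCherry reporter is supposed to stay inside the endoplasmic reticulum of expressing cells, but some remains loose and passes into surrounding cells. Their faint glow is easily scored as promoter activity.

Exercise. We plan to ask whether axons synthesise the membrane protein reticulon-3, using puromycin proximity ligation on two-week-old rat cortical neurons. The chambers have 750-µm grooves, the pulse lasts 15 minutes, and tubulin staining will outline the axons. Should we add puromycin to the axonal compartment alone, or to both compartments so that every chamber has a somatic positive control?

Solution. Labelling both creates a strong source joined to the region under test, where even a little transfer can pass for weak production. Cell bodies resemble the expressing root cells, and axons their neighbours, so local synthesis may be overestimated. In roots, the pattern within a cell exposes borrowed protein. Puncta offer no such clue.

Label the axons alone. A 15-minute somatic pulse can put signal into axons beyond 750-µm grooves, by a route still unidentified, so distance cannot vouch for origin. Hold the axonal side at the lower volume, fix without delay, and compare with inhibitor-pretreated axons. Inspect the cell bodies, since puncta there mean isolation failed. Get your positive control from sister chambers pulsed only on the somatic side, whose axons will also show how much crossover this target has.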